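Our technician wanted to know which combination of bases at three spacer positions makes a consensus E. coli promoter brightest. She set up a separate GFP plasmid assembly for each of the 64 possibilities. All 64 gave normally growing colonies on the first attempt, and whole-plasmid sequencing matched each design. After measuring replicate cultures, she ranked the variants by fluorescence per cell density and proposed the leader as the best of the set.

Her ranking can go ahead. A strong promoter library misleads when members vanish during cloning, so that the survivors understate the top strength and favor weakening motifs. She recovered every possible member intact, which leaves no missing variants for low-activity or promoterless libraries to expose. She should subtract background, attach confidence intervals to the means, and remeasure the leading few from fresh cultures, reporting a tie if they cannot be distinguished. The winner is the brightest of these 64 in her construct and growth conditions.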